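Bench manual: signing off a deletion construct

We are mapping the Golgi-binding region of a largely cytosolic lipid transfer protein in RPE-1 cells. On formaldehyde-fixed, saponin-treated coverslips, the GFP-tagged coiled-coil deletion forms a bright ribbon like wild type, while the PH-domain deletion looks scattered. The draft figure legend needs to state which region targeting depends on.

1. Leave both regions unresolved for now. Losing cytosol during processing can disguise poor targeting, even alongside a scattered mutant, and real binding can vanish too.
2. Image living cells at near-endogenous expression, without saturation, to capture both pools.
3. Mask the Golgi with an independent marker to avoid bias.
4. Subtract background and calculate 100 × summed Golgi GFP / summed whole-cell GFP. Compare 20–30 cells per construct with wild type, because appearance hides partial losses.
5. Check each construct after fixation too, since labs report differing effects.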